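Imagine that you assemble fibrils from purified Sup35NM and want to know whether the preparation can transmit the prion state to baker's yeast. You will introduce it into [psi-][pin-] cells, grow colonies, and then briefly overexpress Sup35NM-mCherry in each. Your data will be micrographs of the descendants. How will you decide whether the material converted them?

Think about when the reporter arrives. By then, a converted colony has been propagating [PSI+] for generations, so you are asking it to reveal existing aggregates. That is exactly where Sup35NM-mCherry fails. Most [PSI+] cells look diffuse with it, and you could discard perfectly good fibrils.

You might object that the fusion makes rings and induces the prion in [psi-][PIN+] cells. It does, and it still misses established [PSI+]. Soluble fluorescent fragments may hide the foci, but the cause is unsettled.

So put Sup35NM-GFP into those descendants. Beside them, induce a known [PSI+] strain and your untreated recipient, with the same plasmid and conditions, and compare the fractions with foci. Add a [psi-][PIN+] control to see what newly induced aggregation looks like, and confirm conversion independently in uninduced cells.

If you prefer another tag, make it earn its place by showing foci about as often as GFP in the positive while staying smooth in the recipient. Until it does, judge your fibrils with GFP, including any colonies that mCherry called unconverted.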